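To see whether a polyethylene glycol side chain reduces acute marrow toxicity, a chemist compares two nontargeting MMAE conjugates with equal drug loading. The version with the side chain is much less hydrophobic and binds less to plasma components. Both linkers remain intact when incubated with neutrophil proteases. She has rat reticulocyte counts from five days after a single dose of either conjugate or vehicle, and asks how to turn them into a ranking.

A treated count is approximately the vehicle count multiplied by A and C, the fractions remaining after acute uptake injury and cumulative cleavage injury. This split is provisional. When equally hydrophobic linkers differ in neutrophil protease susceptibility, revealing C calls for four weekly doses, read on days 22 to 29.

Here both linkers resist those enzymes, so C is about 1. Therefore A = mean treated count / mean vehicle count. Her day 5 data suffice. She should calculate A with confidence intervals and rank the higher value as less acutely toxic.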